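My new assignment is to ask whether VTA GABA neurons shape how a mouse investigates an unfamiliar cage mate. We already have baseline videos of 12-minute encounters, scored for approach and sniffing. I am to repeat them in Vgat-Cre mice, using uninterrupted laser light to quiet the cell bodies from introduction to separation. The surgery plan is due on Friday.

Choosing eNpHR3.0 comes first. At about 10 mW it can suppress these neurons well beyond my 12 minutes, whereas eArch3.0 may falter before the first minute ends and hide a real social effect. Neither impressive currents in other cells nor a clean one-second response establishes endurance.

This advice is thinly supported and not every lab agrees, so I will record units through complete pilot encounters. Bin by bin, I will express firing as a percentage of that in unlit encounters, and proceed only if it stays about equally low throughout.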